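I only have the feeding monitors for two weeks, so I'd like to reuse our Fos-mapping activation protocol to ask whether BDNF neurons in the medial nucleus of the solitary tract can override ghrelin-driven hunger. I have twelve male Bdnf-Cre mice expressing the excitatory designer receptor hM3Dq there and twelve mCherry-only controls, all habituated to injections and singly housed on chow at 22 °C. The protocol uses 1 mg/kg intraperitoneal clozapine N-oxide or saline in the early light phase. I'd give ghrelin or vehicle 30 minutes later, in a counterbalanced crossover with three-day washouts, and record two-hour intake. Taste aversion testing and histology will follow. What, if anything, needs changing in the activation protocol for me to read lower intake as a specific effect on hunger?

If these neurons override ghrelin-driven hunger, clozapine N-oxide should blunt ghrelin's effect in the hM3Dq mice and leave it intact in the mCherry mice. What else could give that pattern? Effects of the drug itself, including conversion to clozapine, would appear in both groups. Habituation, counterbalancing and washouts address injection stress and order, and the early light phase suits a ghrelin challenge. Your taste aversion test will address malaise.

That leaves the other things this nucleus does. It regulates heart rate, blood pressure and heat production, so driving its neurons strongly could leave a mouse cold and inactive. Singly housed mice at 22 °C are below thermoneutrality and cool quickly if heat production falls. Such a mouse would eat less however hungry it was, and the effect would occur only with hM3Dq plus drug. It need not form a taste aversion, and its histology could look perfect. The arm without ghrelin would reveal little, because mice barely eat at that hour anyway.

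I don't know that 1 mg/kg does this in your animals, but Fos mapping shows only that the dose activates neurons. Nothing you describe separates a mouse that is less hungry from one that is temporarily unfit to eat, so the dose is the part I would not carry over untested.

Before the monitors arrive if possible, run a short home-cage comparison of saline with roughly 0.1, 0.3 and 1 mg/kg, following body temperature and movement for two and a half hours. Use the highest dose that leaves both normal in your otherwise unchanged crossover, and record the same two measures during the feeding sessions. Lower intake in warm, normally mobile mice without aversion would support an effect on hunger. If intake falls only alongside cooling or immobility, you should not call it specific.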